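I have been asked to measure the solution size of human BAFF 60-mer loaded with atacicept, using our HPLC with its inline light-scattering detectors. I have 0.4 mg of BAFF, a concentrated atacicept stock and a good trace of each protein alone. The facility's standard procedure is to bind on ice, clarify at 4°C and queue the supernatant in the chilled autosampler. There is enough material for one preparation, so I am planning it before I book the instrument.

Where will the complex be when I fill the vial? Probably in the pellet. This pair can precipitate almost completely on ice, so I would be injecting free atacicept. With a two-armed receptor and sixty ligand subunits, I might then blame permanent crosslinking. Yet the precipitate dissolves at room temperature into intact, coated particles. I need to save that pellet, warm it and avoid chilling it again.

1. I will put both proteins in 20 mM HEPES pH 8.2, 130 mM NaCl.
2. I want 2.5 receptor dimers per BAFF subunit, so receptor mass is BAFF mass × 2.5 × (dimer molecular weight / subunit molecular weight). That means about 4.2 mg of atacicept. A final volume of 140 µl puts it at 30 mg/ml and BAFF near 3 mg/ml.
3. I will chill and rewarm a few microliters to see whether they cloud and clear.
4. If they do, the rest gets an hour on ice and a brief spin at 4°C. I will keep the pellet and check the supernatant for BAFF before discarding it.
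5. I will dissolve the pellet in the same buffer at room temperature and do any clarifying spin there too.
6. I will switch off the cooling on the autosampler and collector, and run a 24 ml Superdex 200 Increase at 0.6 ml/min with the column and buffer at room temperature.
7. I will collect the early peak and check for both proteins by SDS-PAGE.

Aggregates could share that near-void peak and inflate the scattering, so I also want grids, made from unchilled fractions at about 20 µg/ml with 2% uranyl formate. Coated particles should span roughly 340 Å, against 220 Å for BAFF alone.

The yield is not established, so I will measure my recovery. Only if warming fails to clear the aliquot will I try dilution, more receptor or a monovalent binder.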